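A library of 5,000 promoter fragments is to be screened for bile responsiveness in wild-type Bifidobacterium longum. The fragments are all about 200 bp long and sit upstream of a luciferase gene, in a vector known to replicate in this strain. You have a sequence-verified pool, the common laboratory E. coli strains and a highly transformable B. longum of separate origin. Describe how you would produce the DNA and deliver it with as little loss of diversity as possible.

Model answer. Small inserts often take over a library, but these are all of similar length, so size bias is a minor concern.

The choice that matters is the last host, since it leaves a chemical signature on DNA that a different cell must then accept. Restriction systems recognise specific sequences, and close relatives often carry different sets. Methylation acquired in one may leave the other's targets bare, while probably supplying new targets for nucleases that attack modified DNA.

The transformable B. longum is the tempting last host, and the wild type is the cell that must accept its work. If they are mismatched, this extra passage could reduce the number of independent transformants. Promoters lost at entry would never be assayed, and might be mistaken for ones that ignore bile.

Sharing a species name does not guarantee even partial protection, and plasmid from such a donor can transform worse than unmethylated DNA. With no donor derived from the recipient and no verified match, I would move the pool into dam⁻ dcm⁻ E. coli, collecting many times more colonies than there are fragments, and purify it there. I would pilot with 1 µg per 100 µL of wild-type cells, and calculate efficiency as colonies divided by the product of micrograms used and fraction plated. That figure would set how many electroporations are needed to cover the library several times over.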